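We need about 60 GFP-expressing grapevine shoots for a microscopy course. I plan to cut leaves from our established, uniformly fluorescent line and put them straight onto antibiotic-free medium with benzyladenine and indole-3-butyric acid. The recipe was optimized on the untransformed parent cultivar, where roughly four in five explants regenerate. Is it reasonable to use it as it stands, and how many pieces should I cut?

Yes, use it as it stands. Ordinary regeneration rates can mislead when shoots must arise from freshly Agrobacterium-infected cells under selection, and then it pays to retest different auxins at finely spaced doses. Your leaves already carry the transgene and will face neither infection nor antibiotics, so the parent's rate is a sensible guide. Dividing 60 by 0.8 gives 75 explants. Cut about 100 to cover contamination and weak growth, spread them over several plates, subculture as usual and check the shoots for fluorescence before the course.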